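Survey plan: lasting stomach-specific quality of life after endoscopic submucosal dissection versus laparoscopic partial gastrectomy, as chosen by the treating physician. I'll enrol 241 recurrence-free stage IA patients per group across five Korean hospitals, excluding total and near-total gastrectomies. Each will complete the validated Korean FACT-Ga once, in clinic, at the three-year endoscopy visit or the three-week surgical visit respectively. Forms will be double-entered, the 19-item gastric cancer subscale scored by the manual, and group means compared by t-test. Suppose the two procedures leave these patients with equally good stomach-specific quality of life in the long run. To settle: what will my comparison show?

The obvious reading is that equal long-term quality of life should give similar subscale means and a non-significant t-test. With 241 patients per group, the comparison would be precise, with roughly 80% power to detect a quarter of a standard deviation.

Treatment was chosen by physicians, so the groups could differ in age, co-morbidity, education or distress. These could shift scores in either direction. For example, frailer patients may be steered towards endoscopy, lowering that group's mean. Restricting enrolment to recurrence-free stage IA disease limits some of these differences, and the measured ones can be adjusted for.

Time since treatment is a much larger problem. The endoscopy group answers at three years, while the surgical group answers at three weeks. Three weeks after partial gastrectomy, patients commonly have early fullness, restricted meals, weight loss, abdominal discomfort, altered bowel habit and fatigue. These are the very things the gastric subscale asks about, and they generally improve over months. The endoscopy patients will have recovered long before they see the form.

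Adjustment cannot repair this, because every surgical patient is assessed early and every endoscopy patient late. There is no overlap from which to separate the effect of time from that of the procedure. Double entry and correct scoring will simply record the gap accurately, and the large sample will make it more likely to reach significance.

The fix is to survey both groups at the same interval, ideally at their three-year visits, and then adjust for age, sex, co-morbidity and other pretreatment differences.

As planned, the expectation of similar scores does not hold. The surgical group will almost certainly score lower, meaning worse, and probably with a very small p-value, even though the long-term outcomes are equal. That gap will reflect recovery from a recent operation and cannot be read as a lasting advantage of endoscopic dissection.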